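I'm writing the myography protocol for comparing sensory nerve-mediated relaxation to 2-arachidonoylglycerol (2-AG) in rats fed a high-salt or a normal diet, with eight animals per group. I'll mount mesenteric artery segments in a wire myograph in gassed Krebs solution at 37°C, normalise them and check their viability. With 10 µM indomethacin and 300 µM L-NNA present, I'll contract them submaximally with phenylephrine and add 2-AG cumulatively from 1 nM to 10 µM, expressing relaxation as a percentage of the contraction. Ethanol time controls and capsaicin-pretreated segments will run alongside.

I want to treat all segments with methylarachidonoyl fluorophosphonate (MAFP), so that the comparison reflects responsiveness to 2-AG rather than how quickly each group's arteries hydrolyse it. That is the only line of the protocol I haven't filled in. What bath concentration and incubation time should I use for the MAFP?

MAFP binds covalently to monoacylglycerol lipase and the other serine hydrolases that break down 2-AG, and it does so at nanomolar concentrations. Inhibition therefore builds up with time, and a long incubation can do the work of a higher dose. How much will the artery tolerate before the inhibitor changes the very thing you are measuring? If MAFP lowers tone, it could mimic a stronger response to 2-AG or leave too little contraction to measure against. Treating both groups alike would not cancel that if salt alters their sensitivity to it.

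The margin is narrow in rat mesenteric arteries, something found experimentally rather than predictable from the compound's chemistry. Concentrations above roughly 30 nM can cause relaxation on their own, even after capsaicin pretreatment, although the size of that effect and its precise threshold are poorly documented.

I would use 30 nM for 40 minutes before adding 2-AG, keeping it present during the curve. That enhances the response, though it does not prove complete inhibition. Before the main series, follow phenylephrine tone with MAFP alone beside vehicle alone in both diet groups, and reduce the dose if the MAFP segments relax more.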